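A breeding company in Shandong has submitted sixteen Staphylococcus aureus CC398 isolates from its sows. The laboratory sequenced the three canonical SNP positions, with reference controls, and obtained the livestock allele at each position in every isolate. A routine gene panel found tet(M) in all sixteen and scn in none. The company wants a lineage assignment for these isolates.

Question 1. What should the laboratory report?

Report all sixteen as classic livestock-associated CC398, using the SNP results in the ordinary way. The assay recognises the livestock lineage prevalent in Europe and North America, and these isolates match it at every position. The gene panel agrees, since that lineage usually carries tet(M) and usually lacks the human immune evasion gene scn.

Question 2. When would this assay give a misleading answer, and does that apply to these sows?

The trouble arises when an isolate types as human. China has a separate animal-adapted CC398 clade that lies outside the classic livestock lineage and so shares its SNP result with human-associated strains. Telling those two apart requires a core-genome tree containing regional animal genomes, supported by missing immune evasion genes and farm markers such as tet(L).

None of these isolates typed as human, so there is no ambiguous result to resolve. Classic livestock CC398 also occurs in China, and the location of the herd is no reason to doubt a clear positive identification. Building a regional tree or deriving local markers is unnecessary for this request.

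Question 3. Which steps complete the work, and how far does the conclusion reach?

Begin by confirming that each sample record matches an isolate identified as CC398. Next, check that the controls gave their expected alleles and that the reads are clean at all three positions, repeating any doubtful read as usual. Then list the three calls for each isolate and record the classic livestock assignment. Add the tet(M) and scn findings as supporting evidence, because neither gene defines a lineage alone. Finally, issue the report with methicillin susceptibility stated separately if it was tested, since the SNPs do not measure resistance.

The conclusion covers the ancestry of these sixteen isolates. It does not establish how they entered the herd or which lineages live on neighbouring farms.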